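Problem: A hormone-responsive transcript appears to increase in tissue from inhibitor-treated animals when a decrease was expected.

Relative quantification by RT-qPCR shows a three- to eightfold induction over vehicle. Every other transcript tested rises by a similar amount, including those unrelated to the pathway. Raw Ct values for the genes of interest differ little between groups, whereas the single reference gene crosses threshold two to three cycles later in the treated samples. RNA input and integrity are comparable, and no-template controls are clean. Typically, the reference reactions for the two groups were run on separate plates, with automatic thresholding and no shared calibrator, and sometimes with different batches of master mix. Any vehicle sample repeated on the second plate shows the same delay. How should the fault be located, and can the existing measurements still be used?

The induction is almost certainly a plate artifact in the reference measurement. Vehicle samples show the same delay on the second plate, and two to three cycles produces a four- to eightfold apparent rise in every target.

First, reanalyze both plates with identical baseline settings and one manual threshold. If the gap disappears, recalculate. If it persists, run the same cDNAs with both master mixes on one plate. A difference implicates the mix, while agreement points to run settings or setup.

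Target Ct values remain usable wherever both groups shared a plate. Correction using the repeated vehicle samples is only provisional, so rerun the reference and a second validated one with groups together, one mix and a shared calibrator. Expect little change, since the raw values don't show the predicted decrease either.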